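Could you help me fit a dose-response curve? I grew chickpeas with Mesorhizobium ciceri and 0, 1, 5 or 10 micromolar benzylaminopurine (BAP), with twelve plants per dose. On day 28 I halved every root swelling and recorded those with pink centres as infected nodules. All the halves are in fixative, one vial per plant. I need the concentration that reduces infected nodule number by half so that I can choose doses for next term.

Rescore the vials before fitting anything. At roughly 5 to 10 micromolar BAP, mature chickpea pseudonodules can have pink centres and peripheral vascular bundles without containing rhizobia. Counting them could flatten your curve and overstate the dose you need.

1. Grow matching references: uninoculated with BAP (negative), inoculated with solvent (positive), and uninoculated with solvent (contamination check).
2. Section the stored structures centrally, including every pink one, at 100 micrometres in 3% agarose. Count each structure once.
3. Stain with 0.05% toluidine blue at pH 4.4, setting the time on your references.
4. Score large central cells with dark purple contents as infected. If several sections show only smaller cells with unstained interiors, score the structure as uninfected. Ignore stained walls, and list decayed structures as unscorable.
5. Fit infected nodules per plant against dose and find where the curve reaches half the zero-dose mean. If it never does, report that without extrapolating.

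Evidence for pink pseudonodules is limited and qualitative, so there is no correction factor to apply. Your negative references will show whether your cultivar makes them.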